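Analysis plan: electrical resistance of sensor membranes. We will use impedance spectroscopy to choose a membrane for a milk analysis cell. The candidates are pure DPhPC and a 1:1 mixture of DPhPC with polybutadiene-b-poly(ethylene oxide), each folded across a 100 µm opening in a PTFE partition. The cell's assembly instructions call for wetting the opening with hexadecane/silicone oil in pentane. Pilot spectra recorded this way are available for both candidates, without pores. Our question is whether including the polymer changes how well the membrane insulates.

The pilot spectra will not be used to rank the candidates. Silicone oil is reported to make this hybrid leak while leaving DPhPC sealed, so a uniform assembly procedure could penalize just one of them. A fitted resistance cannot distinguish that leak from conduction intrinsic to the material.

The primary comparison will use silicone-free cells and partitions, pretreated with 4% v/v hexadecane in pentane and dried for about two minutes. Both candidates seal under this condition. After five to ten minutes of membrane equilibration, we will fit resistance and capacitance, using the latter to exclude oil plugs. Leak conductance will be calculated as 1/R, with less than 0.1 nS as a working target.

Because the incompatibility has been described only qualitatively, for one short copolymer, a secondary analysis will cross both compositions with both pretreatments. Each combination will include several independently prepared membranes, with separate cells reserved for silicone. Excess conductance restricted to the hybrid with silicone will be attributed to that pairing. Excess that persists with hexadecane alone will prompt examination of the blend itself.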